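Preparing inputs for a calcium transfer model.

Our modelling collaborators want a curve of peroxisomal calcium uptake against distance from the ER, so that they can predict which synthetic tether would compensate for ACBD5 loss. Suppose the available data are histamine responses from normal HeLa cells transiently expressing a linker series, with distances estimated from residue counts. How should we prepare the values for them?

1. Check localization before fitting anything. Linkers can change tether targeting and peroxisome position, and the curve would credit those effects to distance. The evidence is qualitative and from one linker pair, so image every variant against a peroxisome marker 24 hours after co-transfection with the sensor, at similar total tether brightness.

2. Where variants differ, first try matching cells on peroxisomal tether signal and position. Redesign those that barely overlap, since they offer no fair comparison.

3. Measure compensation directly, because a tether that enhances normal uptake can give no detectable rescue. Test every variant and a non-bridging control under control and ACBD5 siRNA, transfecting siRNA 72 hours and plasmids 24 hours before imaging.

4. Use the rise after 100 µM histamine in calcium-free buffer, since depletion can spare the later rise on calcium readdition. Test the tether-by-depletion interaction across independent transfections.

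5. Supply a distance curve only if electron microscopy shows different gaps with matching targeting, position and contact extent. Otherwise, send results by construct and depletion state, and ask the modellers not to fit distance.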